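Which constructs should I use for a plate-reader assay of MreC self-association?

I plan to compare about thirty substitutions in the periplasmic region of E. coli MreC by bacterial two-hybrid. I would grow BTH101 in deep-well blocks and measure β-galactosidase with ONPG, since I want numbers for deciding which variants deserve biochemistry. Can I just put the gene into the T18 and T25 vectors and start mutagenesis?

Your numbers arise when two fusions bring T18 and T25 together, restoring cAMP synthesis and switching on lacZ. The reader therefore measures the same reporter that turns a spot blue, and the choice of construct still matters most. Some MreC mutants give wild-type signal as full-length fusions yet little or none as isolated domains. Native partners might prop up the anchored protein, but that idea has not been tested.

I would do it this way.

1. Join residues 33–367 to each reporter fragment. Omit any signal peptide so that the products remain cytoplasmic, and place each substitution in both plasmids.

2. Co-transform BTH101. Include the wild-type domain pair and empty vectors in every block, and normalize activity to cell density.

3. Check your liquid readout against spots of the same transformants, grown overnight at 30°C on selective LB with 40 µg/mL X-gal and 100 µM IPTG. Shortlist variants that lose signal. Some MreC mutants remain positive with either construct.

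4. Immunoblot the shortlist. Low activity could reflect a degraded or badly folded fusion, and the blot reveals only the first of those.

5. Rebuild the candidates in full-length, cysteine-free MreC with L108C added. Confirm that each retains its phenotype in this background, because many do not.

6. Give the cells 200 µM bismaleimidoethane for 15 minutes on ice, then quench with 28 mM β-mercaptoethanol. On a blot, divide dimer by dimer plus monomer and compare with the parent carrying only L108C. A reduction is compatible with either dissociation or a changed conformation.

Start your mutagenesis on the 33–367 plasmids, and save the complete gene for the crosslinking.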